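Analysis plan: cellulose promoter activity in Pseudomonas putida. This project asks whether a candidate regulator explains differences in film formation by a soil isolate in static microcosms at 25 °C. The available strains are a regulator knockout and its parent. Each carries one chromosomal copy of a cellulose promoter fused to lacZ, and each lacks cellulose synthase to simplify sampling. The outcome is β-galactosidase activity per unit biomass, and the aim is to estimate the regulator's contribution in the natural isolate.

The customary analysis compares the two synthase-deficient strains, which assumes without testing that the mutations do not interact. An interaction could create an apparent regulatory effect that the natural isolate lacks. Evidence for this comes from one promoter in another species, so we will check directly.

**Primary estimate.** We will construct the equivalent pair with all matrix genes intact. Their knockout-to-parent ratio, its 95% confidence interval and the absolute difference will be the reported result.

**Measurement.** All four strains will grow together in replicate static microcosms at 25 °C, in the film-forming medium. Whole cultures will be homogenised, with OD600 read from the assayed suspension and checked against protein if aggregates remain. Miller units will equal 1000 × (OD420 − 1.75 × OD550)/(minutes × mL × OD600).

**Secondary test.** A two-way ANOVA on log activity will estimate the regulator-by-synthase interaction. We will accept the deficient background for further assays only if the interval for the ratio of ratios falls within our chosen margin of 0.8 to 1.25. Otherwise, we will verify genotypes and normalisation and retain the primary estimate.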